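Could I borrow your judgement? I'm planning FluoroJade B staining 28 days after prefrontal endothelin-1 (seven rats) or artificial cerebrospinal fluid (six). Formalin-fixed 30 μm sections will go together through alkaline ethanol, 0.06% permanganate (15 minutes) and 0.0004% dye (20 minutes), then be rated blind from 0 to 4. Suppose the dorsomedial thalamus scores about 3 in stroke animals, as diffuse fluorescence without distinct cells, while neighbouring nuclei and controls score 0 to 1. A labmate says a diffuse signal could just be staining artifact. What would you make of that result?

I'd read that as real secondary pathology in the dorsomedial thalamus, most likely degenerating axons and terminals following the prefrontal lesion.

Your labmate's worry is a natural one, because FluoroJade can give a hazy background when permanganate suppression is weak, or when fixation or rinsing is uneven. But what would an artifact have to do to produce your result? It would have to pick out one nucleus, spare its neighbours in the same section, and do so only in the stroke animals. A problem with the baths would affect both groups, since they go through together. Poor fixation might brighten a whole brain or scattered patches, but it wouldn't keep following the same nuclear boundary from rat to rat. If that nucleus simply took up more dye by nature, your six controls would show it too. And with blind rating, expectation can't explain a gap between 3 and 0 to 1.

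The location also makes sense. The dorsomedial nucleus has dense reciprocal connections with prefrontal cortex, so killing that cortex cuts off corticothalamic axons and deprives thalamic neurons of their target. This is exactly where I'd expect remote damage.

Does the lack of distinct cells count against it? I don't think so. FluoroJade B labels degenerating dendrites, axons and terminals as well as cell bodies, and a mass of fine fragments overlapping through 30 μm of tissue looks like a diffuse glow. By 28 days, neurons that died early may have been cleared, while axonal debris can linger for weeks.

So I'd go ahead as planned and report it as increased diffuse FluoroJade B labelling in the dorsomedial thalamus, consistent with secondary degeneration of fibres and terminals. The score describes the intensity of that labelling, so it isn't a count of dead thalamic neurons.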